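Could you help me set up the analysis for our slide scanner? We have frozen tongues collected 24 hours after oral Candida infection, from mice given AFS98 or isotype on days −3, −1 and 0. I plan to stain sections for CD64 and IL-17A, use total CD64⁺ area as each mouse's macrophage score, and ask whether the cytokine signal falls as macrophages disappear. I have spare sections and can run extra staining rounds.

Replace the area score with cell counts. Tongue Langerin⁺ dendritic cells stain strongly for CD64, and they are what this short treatment removes. Langerin⁻ macrophage-like cells stay near control numbers, unlike in many organs, so your score would blame the wrong population.

Stain for Langerin, CD11c and MHCII, and count Langerin⁺ and Langerin⁻ CD11c⁺MHCII⁺ cells per square millimetre, including the epithelium. Compare each with infected isotype controls, taking Langerin⁺ loss as evidence that treatment worked. The evidence for this pattern is limited, so check your Langerin⁻ counts for partial loss.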